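When grown with supporting fibroblasts, lung alveolar cells made from stem cells lose identity markers. Primary alveolar cells need those same fibroblasts. Culture both identically, and you underestimate how alike they can be. Equal treatment is therefore no guarantee of a fair test when the things treated have different needs.

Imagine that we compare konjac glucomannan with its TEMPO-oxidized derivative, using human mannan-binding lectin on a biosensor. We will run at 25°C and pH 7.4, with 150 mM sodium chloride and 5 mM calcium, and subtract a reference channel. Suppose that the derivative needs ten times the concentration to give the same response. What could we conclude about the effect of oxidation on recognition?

We would have two preparations and only one environment. Any gap then combines what each can do with how well the environment suits it. Think of the derivative as the stem-cell product, and the running buffer as the shared culture. We could say that it responds less in this buffer, but calling the whole tenfold gap permanent might overstate the harm.

There is a specific reason for doubt. This lectin's binding to carboxylated mannan can be underestimated at 5 mM calcium, however great the excess over carboxylate, and 30 mM or more brings some of it back. Whether glucomannan behaves similarly needs testing.

For the lung cells, we know which culture each prefers and can simply provide it. Here we must search. Titrate both polymers at 5, 30 and 100 mM calcium, matching sample and running buffers each time. A calcium-sensitive deficit should shrink while the parent's curve holds still. Continue until the gap stabilises, and describe only the remainder as beyond rescue by calcium.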